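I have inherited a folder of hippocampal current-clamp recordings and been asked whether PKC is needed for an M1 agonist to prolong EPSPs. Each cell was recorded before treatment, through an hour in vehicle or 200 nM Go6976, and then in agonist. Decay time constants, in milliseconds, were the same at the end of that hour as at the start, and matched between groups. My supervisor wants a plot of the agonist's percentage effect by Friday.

Could percentages mislead me? They do when pretreatment has already stretched the EPSP. CK2 inhibitors such as TBB can do that even with SK blocked, mimicking blockade while the agonist still suppresses SK current. Normalization then buries the shift, and I would need apamin-sensitive current instead. That behavior varies between labs, so the thing to check is my own raw baselines.

Here, Go6976 left decay unchanged, so the agonist had its usual room to act. I will divide each cell's agonist time constant by its pre-agonist value and compare groups with confidence intervals.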